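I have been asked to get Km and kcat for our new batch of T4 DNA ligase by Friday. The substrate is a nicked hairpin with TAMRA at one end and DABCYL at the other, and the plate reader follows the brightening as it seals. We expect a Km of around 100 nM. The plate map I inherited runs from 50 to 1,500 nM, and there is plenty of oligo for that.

That map assumes the beacon reports faithfully all the way up. Above roughly 300 nM its signal may lag, dragging both fitted constants down. I'll put eight concentrations between 10 and 225 nM and accept an extrapolated kcat. Evidence for that ceiling is thin, so I'll watch for lags in extra wells at 300, 600 and 1,200 nM. If rates turn down, I'll measure product amounts on a urea gel using labelled, quencher-free substrate. Unless gel rates fall too, I'll exclude the affected wells and fit no inhibition term.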